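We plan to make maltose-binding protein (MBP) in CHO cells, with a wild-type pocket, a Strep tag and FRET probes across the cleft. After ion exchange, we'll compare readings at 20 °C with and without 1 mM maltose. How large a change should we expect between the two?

Your baseline assumes that an earlier stage contributed nothing. If it has already delivered the stimulus, a later dose adds little. Some rhinoceros stem cells become germ-cell precursors best without a second dose of growth factor, possibly because the first sufficed.

Your earlier stage is life inside a mammalian cell, so I suspect you'll see little change, and might blame the probes.

Wild-type MBP can purify closed from HEK293T cells, apparently retaining a host ligand through washing and ion exchange despite its micromolar maltose affinity. For CHO cells, that needs testing. Titrate maltose and look for a saturable shift matching the crystal structures. If the protein reads closed throughout, weaken the pocket with W340A and repeat, going up to 10 mM maltose because the Kd becomes about 280 µM.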